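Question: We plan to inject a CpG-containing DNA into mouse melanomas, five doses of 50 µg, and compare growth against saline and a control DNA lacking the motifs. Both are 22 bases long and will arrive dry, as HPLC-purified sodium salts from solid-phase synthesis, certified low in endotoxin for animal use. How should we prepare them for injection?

Best answer: You're relying on a certificate for one contaminant in an assay that responds to many, which is how unlisted ingredients get mistaken for listed ones. Food analysts know the limits of labels: amylase lots of equal stated activity can give very different resistant starch values for one flour.

With plasmids, even endotoxin-free kit DNA can slow tumors, probably through a co-purified bacterial immunostimulant, so it needs Triton X-114 extraction before anyone credits CpG. But that carryover requires a bacterial lysate. Your DNA is assembled chemically and has never been inside a cell.

Prepare it the ordinary way. Dissolve both DNAs in sterile, endotoxin-free saline, confirm their concentrations by absorbance, and inject matched doses and volumes. No detergent extraction is needed.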